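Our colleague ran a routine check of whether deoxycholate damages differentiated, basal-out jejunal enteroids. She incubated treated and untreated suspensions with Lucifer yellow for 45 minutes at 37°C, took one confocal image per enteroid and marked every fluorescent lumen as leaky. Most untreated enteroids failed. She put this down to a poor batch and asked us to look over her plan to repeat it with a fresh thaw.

The batch may be fine. In this orientation, apical efflux pumps empty into a closed lumen, and one of them, probably BCRP, can deposit Lucifer yellow there. Sound junctions trap it, while damaged ones let it escape. Her scoring could therefore make an injurious bile acid look protective.

Before thawing anything, she should run a loading time course on untreated enteroids. The evidence for accumulation is narrow and other groups' findings are mixed, so she needs to see it in this line.

If they accumulate dye, she should preload both groups with 100 µM at 37°C to a plateau, starting with 30 minutes. She should then follow about 40 enteroids per group for 90 minutes in medium containing calcium. Retention is each lumen-to-bath intensity ratio divided by its value when loading ended. Last comes EDTA, exceeding the medium's divalent cations, with another image after 30 minutes.

An enteroid passes if it fills, retains and then dims, using a cutoff that separates untreated from EDTA-treated controls. One that never fills remains unresolved, since weak transport and leakage both fit.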